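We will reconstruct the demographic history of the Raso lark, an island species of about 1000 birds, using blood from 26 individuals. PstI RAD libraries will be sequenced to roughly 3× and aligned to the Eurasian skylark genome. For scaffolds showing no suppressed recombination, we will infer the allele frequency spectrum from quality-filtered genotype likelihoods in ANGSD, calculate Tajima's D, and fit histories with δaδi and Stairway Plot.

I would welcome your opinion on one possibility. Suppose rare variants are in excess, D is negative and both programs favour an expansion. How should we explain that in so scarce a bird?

A census and a frequency spectrum describe different timescales. Variation in a formerly abundant bird accumulates over perhaps hundreds of thousands of generations, whereas human settlement of Cape Verde, about 550 years ago, is roughly 100 lark generations old. At an illustrative effective size of 500, that interval removes only about 10% of heterozygosity. Rare alleles disappear faster, pushing D upwards, but a strong older skew can survive.

Chance sampling is an unlikely explanation with 52 chromosomes and thousands of loci. Each bird should supply about 4% of singletons, so one would need roughly 14 times its share to raise the total by half. That would suggest contamination or a faulty library and be obvious in individual counts.

At 3×, sequencing errors can resemble singletons, but estimating the spectrum from filtered likelihoods largely accounts for this, provided quality scores are reasonably calibrated. Refitting with singletons masked would check the remainder.

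The likeliest explanation is therefore a real but ancient expansion into a large population, whose signature the recent contraction has not yet erased. It implies neither present growth nor genetic security, since diversity will continue to decline at the current population size.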